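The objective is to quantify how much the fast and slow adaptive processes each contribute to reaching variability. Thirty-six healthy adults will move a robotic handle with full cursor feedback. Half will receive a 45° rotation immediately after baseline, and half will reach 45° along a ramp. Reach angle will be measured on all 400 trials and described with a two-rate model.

Contributions will be estimated trial by trial, since variability builds quickly after a step and slowly along a ramp. Fixed noise misses both patterns, and forcing equal planning variances on the processes partly prejudges our question.

The primary model will assign s² to slow planning variance and s² + κ²(m² + P) to fast planning variance, with s² and κ fitted. Only the model and schedule will determine the fast state's mean m and variance P. Likelihoods will come from a generalized Kalman filter in which execution noise enters output and update, checked against the full output covariance matrix.

Competitors will have constant noise, error-scaled planning noise, or error-dependent execution noise. AIC cannot cleanly separate the last from scaled planning noise, but they predict opposite autocovariance changes at the step. We will therefore overlay all predictions on group-mean residual variance and lag-one autocovariance in 21-trial windows.

Planning variance is underestimated even with correct scaling, and error and fast state overlap too much early on for us to presume either is responsible. If both curves rise, we will report contributions under both planning scalings, noting that downward bias.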